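What happens to your cells between deciding to measure them and actually doing it? Take Candida yeast unable to make trehalose, a protective sugar. You dilute them in saline to count survivors, and the dilution itself kills some, probably by osmotic shock. Your count understates the living population.

Now take primary blood vessel cells. You supply a plasmid to make a protein and get very little, probably because they recognise foreign DNA and suppress its expression. Adding more helps only inconsistently. These are different mechanisms with one pattern: a tool acts on living cells and depresses the very thing it should reveal.

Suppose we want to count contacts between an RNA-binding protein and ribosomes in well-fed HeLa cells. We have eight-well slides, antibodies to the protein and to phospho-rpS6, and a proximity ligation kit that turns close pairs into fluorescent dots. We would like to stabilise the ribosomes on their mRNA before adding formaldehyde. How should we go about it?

Any stabiliser will reach the cells while they can still react. It takes the place of the saline or the plasmid, and our dots take the place of colonies or protein. So we should suspect that overdoing it could make a real association look scarce.

The particulars have to come from experience, which here extends to one protein. Emetine, or 200 µg/ml cycloheximide for an hour, can diminish its signal. Each also induces eIF2α phosphorylation, a marker of initiation arrest, and probably alters the state we meant to catch. You can protect the yeast with sorbitol and inhibit the vascular cells' defences, but here the working remedy is gentler treatment.

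Choose by dose, duration and eIF2α status, because irreversibility doesn't guarantee that the protein stays. Apply 100 µg/ml cycloheximide for 15 minutes at 37 °C and fix promptly. Run vehicle wells alongside, and blot parallel cultures for phosphorylated and total eIF2α. You want unchanged dot counts and baseline phosphorylation. If either shifts, use less drug, less time, or no drug at all.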